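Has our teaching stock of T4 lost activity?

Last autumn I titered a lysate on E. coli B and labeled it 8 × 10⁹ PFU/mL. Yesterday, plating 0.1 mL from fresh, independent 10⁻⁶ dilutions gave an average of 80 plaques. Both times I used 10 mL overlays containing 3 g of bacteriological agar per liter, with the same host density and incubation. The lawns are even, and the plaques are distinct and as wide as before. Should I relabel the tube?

A hasty diagnosis would blame the overlay and dismiss a real decline as undercounting. That concern applies when plaques are counted in conventional 0.5–0.75% top agar, which can lower apparent titer severalfold. It also applies when someone replaces dilute agar with the same percentage of agarose, which can halve plaque width and reduce the count.

Your 3 g per liter is already 0.3% ordinary agar, and you used it on both dates. A stiffer gel therefore cannot explain the difference, and the unchanged plaque size agrees with that. You can compare the two titers directly and do the standard calculation.

Divide the mean count by the product of the volume plated and the dilution. Here, 80 / (0.1 mL × 10⁻⁶) gives 8 × 10⁸ PFU/mL. That is a tenfold drop, far beyond ordinary counting noise for plates with this many plaques.

So yes, relabel the tube with the new titer and yesterday's date. Base the class dilutions on that figure, and carry on with your existing plating recipe.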